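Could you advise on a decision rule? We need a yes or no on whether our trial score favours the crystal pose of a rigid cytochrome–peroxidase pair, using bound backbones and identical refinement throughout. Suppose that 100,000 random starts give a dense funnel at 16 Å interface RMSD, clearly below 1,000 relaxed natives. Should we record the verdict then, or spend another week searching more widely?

You might fear that backbone clashes are penalising the native, but using bound structures removes that explanation.

Your design does resemble a risky one, in which the known answer starts at its optimum and challengers depend on chance. Short searches can overlook the strongest challenger. In random-start RosettaDock, that can conceal a funnel deeper than the native and let a bad function pass, which is why a pass calls for competitors from replica exchange.

For the omission to mislead you, though, the native has to appear to win. In your scenario it has already lost to a basin refined in the same way. There may well be deeper ones that you missed, but finding them could only widen the defeat. Take your first option: keep the ordinary run, save the energy plot and representative poses, and record a failure for this target.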